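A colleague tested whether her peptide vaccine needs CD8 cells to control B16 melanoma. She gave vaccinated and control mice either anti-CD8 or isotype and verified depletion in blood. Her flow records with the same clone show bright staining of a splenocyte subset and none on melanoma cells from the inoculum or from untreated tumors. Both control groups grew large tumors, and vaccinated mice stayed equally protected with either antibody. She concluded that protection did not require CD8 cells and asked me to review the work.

Unchanged protection can mislead when the tumor itself carries the antibody's target, because direct damage to the tumor can hide a loss of immunity. Her melanoma cells do not bind the depleting clone, either before injection or after growth in mice, so that explanation does not apply. Depletion worked, and the depleted controls grew enough tumor for protection to be measured. Her reading is sound. She should report the gap in mean log burden between control and vaccinated mice under each antibody, with confidence intervals, and state that CD8 cells were dispensable under these conditions.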